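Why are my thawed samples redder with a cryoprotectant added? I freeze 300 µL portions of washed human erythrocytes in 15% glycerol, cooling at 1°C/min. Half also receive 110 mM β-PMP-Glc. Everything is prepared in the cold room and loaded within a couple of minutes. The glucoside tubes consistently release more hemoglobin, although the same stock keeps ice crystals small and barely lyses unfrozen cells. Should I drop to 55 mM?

Change the handling before you change the dose. Bring cells and solutions to room temperature, mix, and wait 10 minutes before cooling. Used cold or without a wait, this compound tends to finish 10–20 percentage points behind plain glycerol. After a short warm incubation, it can finish about that far ahead.

Glycerol enters human red cells quickly, while the glucoside may need warmth to get in or associate with the membrane. Left outside, it might add osmotic stress. That explanation is unconfirmed, and the timing has little independent support, so check it yourself. Freeze tubes after 0, 5, 10 and 30 minutes at each temperature, pairing every one with a glycerol-only tube. Offset your additions so that each gets its intended time. Expect some benefit to fade by half an hour.

Dropping to 55 mM is no safe compromise, because that concentration can also underperform the control. Once timing is settled, titrate both upward and downward. Judge by thawed cells, since neither small crystals nor low lysis before freezing guarantees protection.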